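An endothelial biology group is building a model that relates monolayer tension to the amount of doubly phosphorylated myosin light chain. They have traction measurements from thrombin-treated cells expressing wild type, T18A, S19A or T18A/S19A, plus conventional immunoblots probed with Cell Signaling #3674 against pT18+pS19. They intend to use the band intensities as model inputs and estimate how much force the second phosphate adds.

Question 1. Which input could distort the estimate?

The S19A value could, because #3674 detects this mutant with only T18 phosphorylated. Expect signal from S19A and wild type, but neither T18A nor T18A/S19A.

Question 2. Would earlier validation have caught this?

Native lysates and immunofluorescence can both suggest strict two-phosphate recognition. Specificity must be tested mutant by mutant and assay by assay, especially as this pattern comes from porcine endothelium alone.

Question 3. What should enter the model?

Use total-light-chain Phos-tag blots, dividing the top, two-phosphate band by all three forms combined. S19A should contribute zero.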